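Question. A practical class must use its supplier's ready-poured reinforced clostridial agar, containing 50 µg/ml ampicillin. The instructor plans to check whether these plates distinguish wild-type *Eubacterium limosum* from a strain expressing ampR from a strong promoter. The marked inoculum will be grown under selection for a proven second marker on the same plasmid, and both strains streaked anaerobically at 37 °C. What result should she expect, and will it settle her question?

Model answer. Plasmid loss is the obvious concern, but the second marker ensures that the inoculum carries ampR.

She should expect neither strain to grow, since ampR gives this species no useful protection on ampicillin agar.

Her test uses only one drug and one medium, which misleads whenever the outcome is extended to the gene as a whole. Indeed, ampR can protect *E. limosum* in broth at low ampicillin doses, and on carbenicillin agar at about 15–25 µg/ml, so anyone seeking a marker should test those before rejecting it.

The instructor, however, is asking only about plates that she cannot change. Her strain may well be resistant under other conditions without making those plates any more useful. She should run the check as planned and, if neither strain grows, conclude that the plates won't serve for this exercise.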